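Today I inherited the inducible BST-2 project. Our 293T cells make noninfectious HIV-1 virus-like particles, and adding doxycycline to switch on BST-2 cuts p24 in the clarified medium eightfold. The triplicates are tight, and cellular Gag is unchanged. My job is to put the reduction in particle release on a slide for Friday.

Does all that p24 belong to particles? With particles tethered, most of what remains could be free antigen, so eightfold is probably a floor. Five- to eightfold in medium can mean around twenty- to fortyfold in pellets.

Labs disagree about this, so I need to check our cells. I will spin equal volumes at 23,000 g for three hours, verify that pellet plus supernatant recovers the input, and divide uninduced by induced pellet p24, allowing for cellular Gag. Meanwhile, my slide will say, "Supernatant p24 fell eightfold, and particles probably fell at least as much."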